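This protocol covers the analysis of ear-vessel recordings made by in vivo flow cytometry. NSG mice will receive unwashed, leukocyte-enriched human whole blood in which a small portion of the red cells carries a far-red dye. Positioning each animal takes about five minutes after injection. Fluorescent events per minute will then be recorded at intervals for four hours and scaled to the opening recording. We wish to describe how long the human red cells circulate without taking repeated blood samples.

The scaled trace is expected to climb past 100% over 2–4 hours. Some human cells lodge outside the circulating pool while the mouse is being positioned, so the opening recording captures a depleted state, just as a bleed would. Their presumed return raises later counts. A decay model anchored to that recording would therefore miss the early loss and misrepresent clearance.

We will add about 20 µl of washed mouse red cells, fluorescent in a second channel, to each matched dose, and measure the ratio of labelled human cells to tracer before injection. Each recording's ratio will be divided by this starting ratio to give recovery, after confirming that both colours are detected equally well. Raw rates and scaled traces will also be reported.

Pilot animals will be injected by catheter while already on the stage, so that the first minutes are visible. This check matters because the expected pattern comes from limited blood-sampling work. A human signal that rises against a level tracer will be retained as probable re-entry, whereas a parallel rise in both channels will suggest changing vessel flow.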